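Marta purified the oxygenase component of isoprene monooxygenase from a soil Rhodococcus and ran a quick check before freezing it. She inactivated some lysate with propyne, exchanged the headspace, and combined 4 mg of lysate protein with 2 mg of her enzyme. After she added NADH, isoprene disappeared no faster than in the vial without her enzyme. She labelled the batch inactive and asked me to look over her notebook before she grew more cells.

Adding plenty of enzyme is the usual way to get a clear answer, but here it can erase the signal. Excess oxygenase probably sequesters the lysate's scarce partner proteins, so fewer working complexes form. Marta used 0.5 mg per mg of lysate protein, and half that can already fail. She should keep the lysate at 4 mg and try 0.1, 0.2, 0.4 and 0.8 mg of oxygenase, comparing each with inactivated lysate alone. This brackets a ratio of 0.1, which is only a rough guide. Her batch may be perfectly good.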